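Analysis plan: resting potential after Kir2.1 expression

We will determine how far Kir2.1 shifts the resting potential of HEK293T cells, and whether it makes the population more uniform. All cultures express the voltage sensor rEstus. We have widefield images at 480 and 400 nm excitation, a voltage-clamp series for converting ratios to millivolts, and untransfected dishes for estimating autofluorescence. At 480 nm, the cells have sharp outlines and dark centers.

The centers were judged dark only at 480 nm. They may contain voltage-insensitive sensor, probably in acidic compartments, that shines at 400 nm and makes whole-cell ratios read variably too depolarized. Untransfected dishes lack sensor and cannot correct this.

We will therefore trace a narrow peripheral band at 480 nm, drop stretches touching internal 400 nm spots, and calculate background-subtracted F480/F400 from those same pixels in both channels. Clamped cells will be treated identically. Because the supporting evidence is qualitative, we will vary the band width and narrow it if interior pixels lower the ratio.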